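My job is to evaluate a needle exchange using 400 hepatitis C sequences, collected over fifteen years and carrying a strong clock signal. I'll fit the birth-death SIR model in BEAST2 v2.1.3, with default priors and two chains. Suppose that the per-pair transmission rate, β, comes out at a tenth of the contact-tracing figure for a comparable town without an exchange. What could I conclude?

Most people would ask whether the tree can be dated, but the strong clock signal answers that. I'm less comfortable about reading β alone, when early growth reveals β times the population size, N. Wherever two unknowns are multiplied, a shortfall in one can be partly covered by an excess in the other.

The arithmetic favours neither direction, but this particular setup can understate β about tenfold while overstating N about fivefold. The cause is unestablished, and not every lab sees it. Since the contact-tracing figure wouldn't share that error, I might credit the exchange with a ninety per cent reduction produced entirely by the analysis.

So I couldn't claim a benefit yet. I'll get a second estimate from approximate Bayesian computation with a tree-shape kernel, averaging similarity over about ten simulated trees per proposal. It tends to be more accurate for β and N, although I'll still take removal and sampling rates from BEAST2. I'll also simulate alignments like ours using the other town's β and analyse them both ways. If BEAST2 reports a tenfold drop where I've put none, its estimate can't support the claim.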